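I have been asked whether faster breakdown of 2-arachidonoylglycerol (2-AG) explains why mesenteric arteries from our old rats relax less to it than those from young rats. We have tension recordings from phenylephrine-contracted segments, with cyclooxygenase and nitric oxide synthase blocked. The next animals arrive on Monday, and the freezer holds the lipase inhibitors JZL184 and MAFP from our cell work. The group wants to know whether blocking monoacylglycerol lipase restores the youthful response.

A rescue will only mean something if the inhibitor leaves the contraction intact. My instinct is to borrow the 1–10 µM used in cells, but JZL184 above 300 nM and MAFP above 30 nM may relax these arteries unaided. I could mistake that lost tone for restored function, and extra phenylephrine would merely hide it.

I will therefore use 300 nM JZL184 or 30 nM MAFP for 40 minutes. Both bind covalently, so inhibition builds during the wait. Those ceilings are thinly documented and might shift with age, so my first job is to follow contracted segments from each age group with inhibitor alone or vehicle for as long as a curve takes. If the inhibitor lowers tension, I will use less.

Then I can add 2-AG cumulatively from 1 nM to 10 µM and compare the enhancement over vehicle between ages, using areas under the curves unless they plateau. Greater enhancement in old vessels with both drugs would support the breakdown explanation. If nothing changes, I will incubate longer or verify enzyme inhibition before considering more drug.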